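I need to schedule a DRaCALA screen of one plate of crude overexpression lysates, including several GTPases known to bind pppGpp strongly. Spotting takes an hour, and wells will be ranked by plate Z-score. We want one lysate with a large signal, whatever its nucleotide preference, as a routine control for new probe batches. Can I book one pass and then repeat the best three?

Phosphorus-32 decay is the obvious worry, but it is negligible over an hour.

I do notice that a ranking will eliminate most candidates unexamined, which tends to cost the quieter true positives. In lysates, GTP-binding proteins probably obscure selective pppGpp binders, and that is why discovery screens should run throughout both with and without 100 µM GTP.

That masking may well happen on my plate. To harm me, though, it would have to hide something I need, and any strong binder will serve. An overlooked modest one would never have been my choice.

I'll book a single pass without competitor, repeat the top three, and aliquot the lysate with the highest reproducible fraction bound.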